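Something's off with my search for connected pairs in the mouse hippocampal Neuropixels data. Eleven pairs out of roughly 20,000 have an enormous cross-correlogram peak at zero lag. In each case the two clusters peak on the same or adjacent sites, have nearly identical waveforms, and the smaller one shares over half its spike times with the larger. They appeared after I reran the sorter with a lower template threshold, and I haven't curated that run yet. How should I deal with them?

These are almost certainly duplicates, with one neuron's spikes counted in two clusters. A template-matching sorter subtracts each fitted spike, and a lower threshold lets it detect the leftover residual again. Real monosynaptic connections usually peak about 1 to 3 ms from zero, and real synchrony would hardly give matching waveforms with over half the spikes shared.

For each pair, keep the larger cluster and discard the smaller one's spikes that fall within about 0.5 ms of its spikes. Then inspect what remains in Phy or your usual viewer. If those spikes match the larger unit's waveform and respect its refractory period, merge them in. If they look like noise or a mixture, drop the smaller cluster, which is also the safe choice when in doubt. Don't merge without removing the coincident spikes, or the double counts will stay in the unit. Smaller leftovers that follow the main unit by about 3 to 10 ms may be late spikes in a pyramidal cell's burst, and are worth keeping.

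Next, curate the whole run, since these eleven may just be the obvious cases. Screen pairs within about 50 to 100 µm and review any sharing more than roughly 10 to 20% of the smaller cluster's spikes. Check each autocorrelogram for near-zero intervals too, which reveal double counting within a cluster. SpikeInterface has remove_redundant_units and remove_duplicated_spikes for these two jobs. If the lower threshold has gained you few good units after curation, go back to the earlier sort.

Then rerun the connection search, because a duplicated neuron also duplicates its real connections. Look for peaks at about 0.8 to 3 ms against a jittered or smoothed baseline, correcting for the number of pairs. For neighbours on the same sites, disregard the central millisecond or so, where overlapping spikes make sorting unreliable.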